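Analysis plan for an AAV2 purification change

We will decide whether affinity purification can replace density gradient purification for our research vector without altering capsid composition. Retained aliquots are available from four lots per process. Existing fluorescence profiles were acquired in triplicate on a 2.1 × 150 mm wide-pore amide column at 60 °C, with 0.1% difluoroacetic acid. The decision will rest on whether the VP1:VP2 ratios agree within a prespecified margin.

We will reacquire every lot near 25 °C before comparing processes. At 60 °C, weakened HILIC retention allows VP1 to be integrated as VP2, which can depress the ratio roughly twofold despite distinct peak tops and precise replicates. That bias need not cancel between lots of different composition.

Samples will be loaded at 85% acetonitrile and eluted initially from 64.5% to 58.5% in 21 minutes at 0.1 mL/min, with the run extended if needed. Because 25 °C is not an established optimum, one lot will first be examined at 25, 45 and 60 °C. VP1/VP2 resolution will determine the final setting, subject to acceptable recovery and carryover.

The endpoint will be (A₁/W₁)/(A₂/W₂), where A denotes area and W denotes tryptophan count. Injections will be averaged within lots, and the confidence interval for the process difference must lie inside the margin. Deconvoluted intact mass spectrometry will provide a cross-check, with neither measurement treated as absolute.

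Should overlap remain without that check, we will report combined VP1 and VP2 and defer the decision.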